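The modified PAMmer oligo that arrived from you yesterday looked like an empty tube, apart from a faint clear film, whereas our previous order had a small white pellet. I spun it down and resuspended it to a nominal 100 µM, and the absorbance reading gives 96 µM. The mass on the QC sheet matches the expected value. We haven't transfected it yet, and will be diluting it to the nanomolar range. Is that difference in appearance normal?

Yes, that's normal. Dried oligos can form a clear film or a white pellet depending on drying conditions and traces of salt, and the film can be almost invisible. Your reading of 96 µM is within ordinary pipetting and measurement error of 100 µM, so the material is there and has dissolved, while the matching mass supports its identity. You can go ahead with the transfection at your usual concentration.

A few handling points will help:

- Use either 96 or 100 µM for your calculations and record which, as a 4% difference won't matter here.
- Divide the stock into small aliquots in nuclease-free, low-binding tubes and keep them at −20 °C, or −80 °C for long storage. Protect them from light if the oligo carries a dye.
- Make an intermediate dilution to avoid pipetting tiny volumes. For example, 2 µL of stock in 198 µL of nuclease-free buffer gives about 1 µM, and 10 µL of that per mL gives about 10 nM.
- Prepare nanomolar dilutions on the day, because very dilute oligo is more easily lost to the tube walls.

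There's no need for further testing or a replacement. Future orders may arrive in either form, so keep spinning the tube before opening it, as you did this time.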